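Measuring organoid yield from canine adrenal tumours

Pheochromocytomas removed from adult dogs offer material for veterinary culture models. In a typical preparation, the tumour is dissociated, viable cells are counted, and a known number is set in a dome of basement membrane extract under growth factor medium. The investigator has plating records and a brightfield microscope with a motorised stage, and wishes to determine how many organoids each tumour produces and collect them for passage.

Image the entire well, including the floor around the dome. In adult human pheochromocytoma cultures, cells can leave the matrix and form organoids outside it from about two weeks. Those inside form a web at about three weeks, which contracts into a dense cluster at about four. Examining only the dome can therefore miss the organoids and mistake the cluster for a giant one. The human evidence is thin, and canine cells may differ, so let the scans establish where growth occurs.

1. At plating and weekly, save a 4× tile scan from wall to wall, through the dome's depth. Record the original dome outline, and add 10× or 20× views of any structures.
2. Before feeding, check whether outside organoids are attached or loose. Pipette medium gently from a clear spot, and inspect it before discarding it.
3. Count outside organoids, inside organoid-like structures and dense clusters separately. Use one size threshold for all dogs, and exclude aggregates present at plating.
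4. Calculate yield as organoids divided by viable cells plated, stating location and culture day. Leave out dense clusters.
5. At harvest, keep the medium and rinse organoids off the surrounding floor before dissolving the dome. Collect and label dense clusters separately, since their role is unknown even though they can express similar markers.
6. Rescan the emptied well, and compare recovery with the final count.

Do not abandon a slow culture at six weeks, because human cultures can need five to nine before first passage. Counts do not establish tumour identity, and chromaffin markers and metanephrine secretion can weaken in culture. Compare an aliquot with the original tissue for synaptophysin, chromogranin A, SOX10 and nestin. The handling steps are precautions inferred from where organoids grow, and recovery after freezing needs its own test.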